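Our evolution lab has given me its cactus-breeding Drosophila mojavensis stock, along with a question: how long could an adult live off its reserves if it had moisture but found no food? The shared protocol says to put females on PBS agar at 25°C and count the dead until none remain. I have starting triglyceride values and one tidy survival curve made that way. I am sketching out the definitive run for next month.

What worries me is that the protocol also tests how well flies endure saline with no trace metals. In melanogaster, PBS can bring death days before reserves demand it, so my tidy curve may give only a minimum.

I want the holidic diet's buffer and minerals present, with its nutrients absent. For a final litre, I'll autoclave 20 g agar in 850 mL water. At 60°C, I'll stir in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Individual stocks will supply CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg).

This stretches melanogaster survival to as much as ten days or so at 29°C, exposing late lipid shifts. That rests on little evidence, and I cannot borrow the number for a desert species. My pilot will compare this medium, a pH-matched version lacking the acid's calories, PBS agar and water agar. I'll schedule dissections across the longest curve, and see whether dying flies still hold triglyceride and glycogen.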